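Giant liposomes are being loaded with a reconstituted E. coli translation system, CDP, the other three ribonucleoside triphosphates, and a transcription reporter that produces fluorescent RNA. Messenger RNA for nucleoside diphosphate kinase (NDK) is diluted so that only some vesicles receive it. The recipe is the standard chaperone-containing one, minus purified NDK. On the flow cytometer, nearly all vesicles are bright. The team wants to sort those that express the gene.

**1. Why would moving the sorting gate be insufficient?**

Host NDK in the translation reagents is encapsulated along with them. At one nanomolar, a ten-femtoliter vesicle holds about six enzyme molecules, so vesicles lacking the message can still make CTP. Brightness then says little about which ones carry the gene.

**2. What should change before encapsulation?**

Above all, trigger factor should go. It is an optional chaperone whose preparations can remain rich in NDK activity however carefully the usual repurification is done. The other tagged proteins should pass through two stringently washed affinity columns. Ribosomes should be washed twice with buffer containing 0.33 M KCl and 1% Triton X-100. Three cycles of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter then reduce leftover wash buffer, which matters because detergent disrupts membranes.

**3. How should the team judge the new mixture?**

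They should compare vesicles made with and without NDK mRNA, looking for a bright population that requires the message. Positives may be dimmer because cleaning reduces translation. Experience with these washes is limited to one laboratory, so this comparison should precede sorting.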